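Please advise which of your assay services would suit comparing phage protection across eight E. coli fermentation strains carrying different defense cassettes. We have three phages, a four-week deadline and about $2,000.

I'm an AI assistant and don't offer laboratory services, but the assays to request from a contract lab or university phage facility are efficiency of plating (EOP) by spot titration and phage replication in liquid.

I would prioritize the work as follows:

1. Run the EOP screen first, spotting tenfold dilutions of all three phages on the eight strains and a cassette-free parent, in three biological replicates. That makes 81 titrations and about one to two weeks of work. If the strains have different backgrounds, each needs its own control, because receptor differences can look like defense.

2. Before ranking, measure replication for every pair (another 81 titrations, plus inputs). Plating may underrate some cassettes, since plaques can still form when each infection yields fewer progeny. Infect at 0.001 to 0.01 phage per cell for about three hours, sampling once phage in the control has multiplied at least a hundredfold but before it plateaus. Remove cells, titer on the parent and compare final/input ratios with the control's for each phage.

3. Add liquid challenge curves for the best two or three strains across both assays. Follow optical density for 12 to 24 hours in your production medium and at your process temperature, with uninfected controls and multiplicities of infection of about 0.01 and 5. Cassettes that sacrifice infected cells can look excellent on plates yet let a culture collapse at high phage doses. If a phage plaques poorly, make this your main screen.

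4. If money remains, measure phage titers at the end of those challenges, since a surviving culture may still release enough phage to contaminate your plant.

Ask two or three providers for itemized quotes now. Your $2,000 may cover only the first step commercially, so an academic facility is probably the better prospect. Supply titered phage stocks to save time, confirm that the lab accepts engineered strains, and request raw counts, plate images and detection limits. Allow one week for paperwork and shipping, two for testing and one for repeats.

If quotes are too high, screen everything once in both assays and replicate only the leaders from either. Alternatively, each screen costs a few hundred dollars in consumables in house, provided you have a lab well separated from your fermentation area.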